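A pharmacologist would naturally assume that drug missing from an enzyme incubation has been metabolised. With hydrophobic drugs, however, much can go missing without metabolism, possibly by sticking to surfaces, and this loss varies unaccountably between preparations. Measuring how much has gone does not establish how it went, and assuming a single route overstates that route.

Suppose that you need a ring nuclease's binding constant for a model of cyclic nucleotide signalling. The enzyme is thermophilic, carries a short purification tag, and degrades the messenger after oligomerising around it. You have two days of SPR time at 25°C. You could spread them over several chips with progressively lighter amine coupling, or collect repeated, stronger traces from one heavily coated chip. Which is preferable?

An SPR off-rate is also a measure of how much has gone. Here the assumed route is unbinding, and the uncounted one is probably cleavage by closely packed protomers, followed by loss of the products. Heavy coating can raise the apparent KD about fiftyfold, with no sign that stacking strengthens binding. Your model would then underestimate how much messenger the enzyme captures at low concentrations.

The pharmacologist can omit a cofactor to isolate background loss. Here you must suppress the reaction through spacing and ligand chemistry, so choose the series of chips.

1. Obtain a non-cleavable analogue, fully 2′-fluoro if the ribose 2′-OH is the nucleophile. Confirm its resistance by HPLC.
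2. Couple about six twofold protein dilutions, from 1 µM to 30 nM.
3. Run messenger and analogue on all surfaces, and plot each 1:1 KD against immobilised response units.
4. Find the low-density plateau of the messenger's KD, check that the analogue agrees, and enter that value in the model.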